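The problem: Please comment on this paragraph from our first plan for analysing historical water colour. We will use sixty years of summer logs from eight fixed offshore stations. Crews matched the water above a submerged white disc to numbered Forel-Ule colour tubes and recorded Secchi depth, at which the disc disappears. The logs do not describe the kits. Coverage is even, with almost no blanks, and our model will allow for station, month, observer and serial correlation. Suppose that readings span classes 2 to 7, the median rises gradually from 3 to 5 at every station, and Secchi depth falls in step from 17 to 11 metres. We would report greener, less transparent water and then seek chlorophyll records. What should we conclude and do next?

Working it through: Your colour reading begins as daylight that passes down through the water, reflects from the disc and returns to an observer holding the tubes. The disc contributes to that colour, so its depth could matter. By convention it is held at half the Secchi depth, which would have brought it from about 8.5 to 5.5 metres. However, a shorter path through proportionately murkier water keeps its contribution broadly comparable, and it would only have been raised because transparency had changed. Viewing over a disc can offset the class relative to open water, but you are comparing readings all made over one.

The light is next matched against the tubes, whose solutions can age or be replaced. With undocumented kits, that is a possible source of drift. Yet replacements should tend to produce steps or resets, whereas you have a gradual rise at all eight stations. More decisively, the tubes play no part in measuring Secchi depth, so they cannot explain the loss of six metres.

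Could a yellowing disc shift both readings? In principle it could, but disappearance depth depends only logarithmically on contrast. Losing about a third of that depth would require gross deterioration, progressing everywhere for sixty years without anyone cleaning or replacing the disc. I do not find that credible.

The numbers then enter the logs and your model. Classes 2 to 7 lie inside the scale, so neither end is clipping them. Fixed stations, even coverage and almost no blanks leave little room for selective sampling, and you already allow for month, observer and serial correlation. A move from class 3 to 5 runs from blue towards greenish blue, which is physically consistent with the reduced transparency.

What the readings cannot retain is the cause, since phytoplankton, dissolved organic matter and suspended particles can all contribute. Your wording makes no claim about that.

I would be confident in reporting that summer water at these stations became greener and less transparent. Keep the paragraph as it stands and seek the chlorophyll records next.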